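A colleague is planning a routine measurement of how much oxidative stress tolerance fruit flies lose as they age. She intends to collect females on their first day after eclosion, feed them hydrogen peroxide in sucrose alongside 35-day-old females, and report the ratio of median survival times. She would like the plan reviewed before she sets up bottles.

The youngest adults are not always the hardiest. In C. elegans, oxidant resistance can rise before falling, enough for old adults to outlast new ones. Those results differ between labs, and for her flies she should treat the peak age as unknown and check it. Otherwise her ratio could blend an early gain with a later loss. She should add flies aged 3, 7, 14 and 21 days, test every age on both peroxide and heat, and divide day 35 survival by that of each assay's best-surviving age.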